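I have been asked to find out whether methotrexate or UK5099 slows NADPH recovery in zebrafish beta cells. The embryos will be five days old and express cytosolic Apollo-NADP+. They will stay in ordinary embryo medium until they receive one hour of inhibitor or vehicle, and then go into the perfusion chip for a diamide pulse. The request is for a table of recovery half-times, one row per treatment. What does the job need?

My first thought is whether half-time could miss something. It does after eight hours of glibenclamide stress, when final-hour methotrexate lowers the recovery plateau without detectably changing half-time. In that experiment I would have to measure the plateau and avoid giving methotrexate throughout, which removes the drop.

These embryos, though, go straight from ordinary medium into a one-hour treatment. They are unstressed, and under those conditions neither inhibitor detectably shifts the plateau. Half-time alone will answer the question.

I will use 10 to 15 embryos per group, with 50 µM methotrexate, 200 µM UK5099 or matched vehicle. I will stagger the additions so that the last fish on the microscope gets the same hour as the first. I also want embryos carrying the unresponsive sensor variant, whose traces should stay flat.

Each recording will have five minutes of baseline, five minutes in 10 mM diamide and ten minutes of washout. Anisotropy falls as NADP+ rises, so I should see a dip followed by a climb.

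I will fit the three phases separately and let each recovery find its own end point. For each fish, the halfway level lies midway between the value at the end of diamide and that fitted end point. The half-time is how long the trace takes to get there from the start of washout.

Before comparing treatments, I will check that the diamide drop is similar in depth and speed across groups, since I want them recovering from comparable challenges. I will look at the absolute baselines for resting differences too.

I expect methotrexate to make no detectable difference here, and I will describe that as a result for unstressed cells. The UK5099 row will get the same comparison against vehicle. I am going ahead with the one-hour treatments and the half-time table as requested.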